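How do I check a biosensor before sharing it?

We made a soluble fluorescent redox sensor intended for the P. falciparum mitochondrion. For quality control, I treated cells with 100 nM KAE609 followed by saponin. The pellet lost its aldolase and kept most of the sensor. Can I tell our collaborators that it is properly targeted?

Best answer: Not yet. Cytosolic proteins can outlast aldolase at 100 nM, so mistargeted sensor could pass your check.

Compare 0, 100 nM and 1 µM for 2 h in synchronized 30–34 h trophozoites grown with normal sodium. Extract with 0.05% saponin known to release aldolase only after drug treatment. If aldolase lingers, suspect stage or detergent before dose.

Assess targeting at 1 µM, which mitochondrial signal can survive. That concentration has support from just one enzyme, so require a sensor lacking its leader to wash out entirely.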